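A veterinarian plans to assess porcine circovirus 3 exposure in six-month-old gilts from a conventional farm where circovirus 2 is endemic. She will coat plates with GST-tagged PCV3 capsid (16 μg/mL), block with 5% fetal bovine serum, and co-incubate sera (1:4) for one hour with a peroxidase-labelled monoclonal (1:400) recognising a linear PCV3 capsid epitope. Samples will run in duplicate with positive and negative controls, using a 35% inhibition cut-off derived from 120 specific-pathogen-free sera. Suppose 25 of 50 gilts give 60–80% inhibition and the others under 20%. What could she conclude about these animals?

Let's start with the antibody in the gilt. Maternal antibody should have waned by six months, so what we collect is essentially her own. At 1:4 plenty reaches the well, where it competes with the labelled monoclonal for capsid. Antibody binding at or beside that epitope keeps the label off, the displaced label leaves in the wash, and we read less colour. Antibody to distant epitopes goes largely uncounted, so an exposed animal could occasionally read negative.

What else could keep the label off? These gilts probably carry abundant PCV2 antibody, so we should ask whether it lands on our capsid. The two capsids share only roughly a third of their amino acids, and substantial cross-reaction is not expected. To give 60–80% inhibition, those antibodies would have to cover most copies of this particular epitope while competing with a monoclonal that fits it. Antibodies to unrelated viruses are less likely still to manage that. With PCV2 endemic, the gilts reading under 20% have very probably met it too, which argues further against this explanation.

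Could concentrated farm serum interfere more than the specific-pathogen-free sera behind our cut-off? Antibodies to GST or residual expression-host proteins might stick to the plate, but they generate no signal themselves and would have to obstruct the monoclonal. Such background could shift a borderline sample across 35%. We have no borderline samples, though, and a gap of at least forty points between penmates or herdmates is hard to explain that way.

So, with controls performing properly, she can conclude that 25 of the 50 gilts have PCV3 capsid antibodies, indicating prior exposure and about 50% seroprevalence in this group. The others are seronegative, which does not exclude very recent infection or a weak response. The result does not date exposure or establish protection or disease, and current infection would need PCR.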